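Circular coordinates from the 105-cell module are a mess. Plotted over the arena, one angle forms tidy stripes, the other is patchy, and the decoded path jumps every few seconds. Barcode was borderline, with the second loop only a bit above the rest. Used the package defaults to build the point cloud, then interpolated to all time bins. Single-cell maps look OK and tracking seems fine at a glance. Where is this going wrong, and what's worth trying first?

My best bet is the point cloud. The second loop is barely above the noise, so its cocycle may be the wrong one or poorly constrained, giving one good angle and one patchy one. Check how the defaults pick time bins. Random sampling keeps quiet, noisy bins and can greatly weaken a recorded torus that is clear in the most active ones, while farthest-point sampling favours outliers.

First, plot both angles over the arena using only the points that went into the barcode. If the second is already patchy, rebuild the cloud. If both look striped, the interpolation is at fault.

For the rebuild, I'd follow the standard grid cell pipeline. Smooth 10 ms bins with a Gaussian of about 50 ms sigma, keep speeds above 2.5 cm/s, take every fifth bin, and retain the 15,000 most active. Then z-score, reduce to six principal components, density-filter to about 1,200 points, and run Ripser with cosine distance and coefficients modulo 47. Compute the coordinates at a scale where both loops are alive, towards the end of their shared range. Success looks like two H1 bars beyond those from independently time-shifted cells, and stripes about 60 degrees apart.

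Interpolation is the next suspect, especially for the jumps. Never interpolate raw angles, and use sine and cosine instead. Better still, build each cell's tuning on the torus and decode every bin from the activity-weighted circular mean. Measure jumps as circular differences, since wrapping at 360 degrees is normal, and mask stationary or nearly silent bins.

If the second loop stays weak, check the cell list. Cluster the spatial autocorrelograms by spacing and orientation, and remove cells from other modules, duplicates and strongly head-direction-tuned cells. A clean set of 105 can be enough, but with little margin, so try 100 to 150 ms smoothing too. Tracking is unlikely to be responsible, given the tidy stripes.

As a fallback, get each cell's phase from its rate map and decode from those. That gives usable coordinates, but assumes the torus, so it can't count as evidence for one.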